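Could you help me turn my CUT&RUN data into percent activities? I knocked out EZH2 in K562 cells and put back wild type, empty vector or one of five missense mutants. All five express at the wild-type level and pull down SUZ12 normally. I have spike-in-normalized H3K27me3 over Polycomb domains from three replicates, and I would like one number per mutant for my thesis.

Repeat the panel with catalytically dead EZH2, such as Y731F, confirming that it expresses and assembles normally. Using each replicate's normalized signals, calculate activity (%) = 100 × (mutant − dead)/(wild type − dead).

Empty vector is a tempting zero, but knockout can raise EZH1 protein, and rescue lowers it again whether or not the EZH2 is active. Unrescued cells therefore appear to carry compensating methylation that your mutants lack, and subtracting it understates their activity. The evidence is limited and correlative, so blot EZH1 in every arm and report empty vector separately.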